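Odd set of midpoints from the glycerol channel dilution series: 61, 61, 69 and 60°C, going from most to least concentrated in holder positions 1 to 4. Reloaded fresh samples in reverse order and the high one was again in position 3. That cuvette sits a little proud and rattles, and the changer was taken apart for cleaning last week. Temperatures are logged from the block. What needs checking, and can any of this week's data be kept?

The cuvette in position 3 is most likely making poor thermal contact. Its sample lags behind the logged block temperature, so the midpoint reads high. Look for a missing or misfitted retaining spring, a displaced spacer, or debris in the well after reassembly.

Swap cuvettes between positions 2 and 3. If the rattle stays at 3, fix the holder, and if it follows the cuvette, replace that. Then put a fine thermocouple in a water-filled cuvette and compare all four positions during your usual ramp, since a steady hold can hide lag. Without a probe, run one sample in all four and look for agreement within about 1°C.

Keep the data from positions 1, 2 and 4, provided they pass the probe check or reproduce a midpoint from before the cleaning. At 60 to 61°C, they show no convincing concentration dependence. Repeat everything run in position 3 since reassembly, along with any other runs in that cuvette if it proves faulty. Don't simply subtract 8°C, because the error varies with temperature and seating. Until it is fixed, use the other three positions.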